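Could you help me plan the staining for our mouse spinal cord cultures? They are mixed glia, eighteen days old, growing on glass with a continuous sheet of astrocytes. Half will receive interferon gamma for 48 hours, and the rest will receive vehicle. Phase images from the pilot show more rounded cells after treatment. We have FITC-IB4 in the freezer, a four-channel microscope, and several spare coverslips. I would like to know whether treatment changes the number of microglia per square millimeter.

The usual approach would be to count IB4-positive cells, but that may shortchange your vehicle group. The lectin can stain round, activated microglia strongly while leaving ramified ones barely distinguishable from astrocytes. A shape change then looks like population growth, and lowering the threshold just admits background. The evidence is qualitative and comes from mixed rat cortical cultures, so this plan includes a check in your mouse cells.

1. Fix for 25 minutes in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and block in 2% donkey serum for two hours.
2. Stain every coverslip with rabbit anti-Iba1 overnight at 4°C. This choice matters most, because Iba1 labels both shapes. Start at 1:800 and titrate on untreated spares until fine branches are clear.
3. Add a Cy3 secondary for one hour, apply FITC-IB4 in buffer containing calcium, and counterstain nuclei. Process sister cultures together.
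4. Capture at least ten random fields per culture at constant settings, without consulting the lectin channel.
5. Count every nucleus inside an Iba1-positive body and divide by the imaged area. This density answers your question.
6. Separately count the Iba1-positive cells that are round and IB4-bright. If you automate this, set size and intensity limits against coded, hand-scored images and keep them fixed. Divide by the Iba1 total to report the round fraction.
7. On untreated coverslips, mark cells using only the lectin, judging brightness against nearby astrocytes. Then uncover Iba1 and calculate the proportion you found, separately for round and ramified cells. No-lectin and sugar-competition controls cannot replace this step, since they only test specificity.

If the round fraction rises while total density holds steady, report a change in form, and add MHC II staining before calling it activation. Use IB4 alone for future totals only if it matches Iba1 in this preparation.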